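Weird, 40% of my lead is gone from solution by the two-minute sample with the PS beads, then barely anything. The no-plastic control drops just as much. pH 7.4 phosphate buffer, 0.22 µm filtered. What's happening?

Your lead is almost certainly precipitating as lead phosphate and being caught on the filter. It is extremely insoluble at pH 7.4 and forms quickly. Since the control drops equally, these data show no measurable uptake by the beads.

Binding to the filter or vessel walls could also contribute. To check, spike plastic-free buffer and compare a well-mixed, unfiltered aliquot with a filtered one, acidifying both to 2% nitric acid after sampling. If only the filtered one is low, it's precipitate or filter binding, and repeating without phosphate separates those. If both are low, rinse the emptied vessel with acid and look for the lead there.

For the next run, use 0.01 M sodium nitrate at pH 5.5 to 6, with 1 to 5 mM MES if you need a buffer. If pH 7.4 matters, use MOPS or HEPES and keep lead low, starting around 50 µg/L, because carbonate and hydroxide solids can still form. Use acid-washed polypropylene tubes, discard the first few mL of filtrate, and confirm at least 90% recovery in the control before adding beads.

Don't try to rescue this run by subtracting the control, since the remaining lead may be colloidal rather than dissolved. Also check whether your beads came in a suspension containing surfactant or azide, and wash them first if so.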